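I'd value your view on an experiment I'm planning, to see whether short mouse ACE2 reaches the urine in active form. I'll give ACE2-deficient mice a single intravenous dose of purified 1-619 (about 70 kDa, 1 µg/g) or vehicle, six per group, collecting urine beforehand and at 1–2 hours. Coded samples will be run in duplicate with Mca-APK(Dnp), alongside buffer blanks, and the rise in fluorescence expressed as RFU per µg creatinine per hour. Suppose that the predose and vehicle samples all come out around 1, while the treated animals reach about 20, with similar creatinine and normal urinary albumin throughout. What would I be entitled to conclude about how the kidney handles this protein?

The substrate fluoresces whenever cleavage separates Mca from its Dnp quencher, so another urinary peptidase could contribute, and urine has fluorescence of its own. However, steady fluorescence does not produce a rise over time, and the predose and vehicle samples already contain the endogenous enzymes. Together these sources give about 1. Vehicle animals also experience the same buffer, restraint, injection and collection. To explain 20, the protein dose would have to raise unrelated activity about twentyfold, which is implausible for roughly 25 µg of purified protein with no sign of renal leakage. Inhibition by MLN-4760 would be a simple confirmation.

The preparation might instead damage the filtration barrier, or blood from the injection site might reach the sample. Either route would carry albumin, which is similar in size and roughly a thousand times more abundant in plasma than the injected enzyme. Normal urinary albumin argues against both, while similar creatinine excludes a denominator effect.

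Collection surfaces can adsorb dilute protein, and urine can quench fluorescence or partly inhibit a zinc enzyme. These effects should be similar between groups and would lower the signal. They could affect an estimate of recovery, but could not create this increase.

The result would justify concluding that injected 1-619 reaches the urine in catalytically active form within two hours. Because the mice have no ACE2 of their own to shed from tubules, the activity is attributable to the dose, and passage across an apparently intact glomerular barrier is the likeliest route. Limited filtration is reasonable for a protein of about 70 kDa. The twentyfold rise is relative to background, so it does not give the fraction filtered, reabsorbed or excreted, and activity alone does not establish that the urinary protein is entirely untrimmed.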